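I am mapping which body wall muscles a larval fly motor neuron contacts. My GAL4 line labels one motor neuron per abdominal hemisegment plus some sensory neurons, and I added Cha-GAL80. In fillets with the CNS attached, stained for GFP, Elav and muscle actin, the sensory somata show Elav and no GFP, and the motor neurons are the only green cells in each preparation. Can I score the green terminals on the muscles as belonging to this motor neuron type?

Yes, score them as usual. Ownership becomes doubtful when cells are presumed silent merely because they express the gene whose promoter drives GAL80. Repression sometimes fails across a whole cell group, and then you must keep the parent line's cell types as candidates and account for their fibers first. Your staining has already answered that question: the sensory somata are visible, they lack GFP, and only the target type is labeled.

Follow each green axon from the nerve cord along its nerve to the body wall, working through the optical sections. Identify the muscles by position, orientation and attachment sites in the actin channel. Count a muscle as contacted when the axon forms boutons on it, since an axon may pass over a muscle on its way elsewhere. Record the larva, segment and side, and exclude hemisegments with torn nerves or muscles.

Then report how consistently each muscle is contacted across animals. You do not need a subtraction step or another driver to assign these terminals.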